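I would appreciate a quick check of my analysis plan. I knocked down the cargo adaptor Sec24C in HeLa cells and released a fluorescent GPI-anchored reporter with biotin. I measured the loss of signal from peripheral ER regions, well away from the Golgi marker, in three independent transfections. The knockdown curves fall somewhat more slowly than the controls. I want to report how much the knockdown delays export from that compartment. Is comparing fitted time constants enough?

Yes, it is. Decay curves can understate a defect when you measure Golgi exit after losing AP-1 or BIG1/2, because apparently unsorted, microtubule-dependent tubules keep removing cargo. That situation calls for a nocodazole comparison and a look at the carriers.

Your signal comes from the ER, and Sec24C acts there. Tubules leaving the trans-Golgi lie downstream and cannot empty the compartment you measure, so proceed as planned.

1. Confirm the knockdown and compare cells with similar reporter expression.
2. Subtract background, exclude bright transport puncta and correct bleaching using cells given no biotin.
3. After any initial lag, fit F(t) = A·exp(−t/τ) + C, where τ is the export time constant and C is the remaining signal. Check the residuals.
4. Calculate τ(knockdown)/τ(control) for each transfection and report the average with its uncertainty, alongside any change in lag or plateau.

A ratio reliably above one means slower ER export. Describe it as the effect of your knockdown, since residual Sec24C and its paralogues may still carry cargo.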